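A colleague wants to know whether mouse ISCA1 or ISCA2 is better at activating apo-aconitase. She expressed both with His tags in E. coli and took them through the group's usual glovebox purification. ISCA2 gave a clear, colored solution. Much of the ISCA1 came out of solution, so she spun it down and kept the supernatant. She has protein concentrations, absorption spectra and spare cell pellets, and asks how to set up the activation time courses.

Remake the ISCA1 first, or the time courses may only rank the quality of two preparations. His-tagged mouse ISCA1 can precipitate anaerobically yet stay soluble in air with nearly one transferable [2Fe–2S] cluster per dimer. ISCA2 purifies well in the glovebox and can stay there.

The precipitation is unexplained, the evidence covers one construct, and results elsewhere are mixed, so she should check her own material.

1. Divide a pellet from cells induced overnight at 20 °C. Process half in air and half anaerobically, in the cold with identical buffers.
2. Sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin at 144,000 × g for 90 minutes.
3. Treat with DNase I and 10 mM MgCl₂ for 45 minutes and clarify. Bind to Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF, and elute with 200 mM imidazole.
4. Compare UV-visible spectra before yields, because air can change a cluster's type or binding site without removing it. If they differ, default to anaerobic purification and try other buffers.
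5. If they match, choose the route recovering more cluster, calculated as moles of soluble monomer × occupancy / 2. Occupancy is the smaller of iron and sulfide per monomer.
6. If only air gives usable protein, verify the cluster type independently, for example with whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures.
7. Confirm on a portion that the cluster survives gel filtration and freezing.

She should then run every time course anaerobically, wherever the donor was purified. Match the donors by cluster content and supply at least four irons per apo-aconitase. Include DTT, since fusing two [2Fe–2S] clusters requires electrons. Sample over at least half an hour, by which time good ISCA1 can restore most of the activity of a chemically reconstituted aconitase control.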